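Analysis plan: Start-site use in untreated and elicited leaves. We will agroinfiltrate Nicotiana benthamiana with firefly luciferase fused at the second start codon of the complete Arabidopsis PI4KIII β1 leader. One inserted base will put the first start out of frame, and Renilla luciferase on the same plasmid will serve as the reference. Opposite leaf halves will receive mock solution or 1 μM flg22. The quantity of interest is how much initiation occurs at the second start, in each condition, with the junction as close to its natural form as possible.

A reporter at this leader's second start is expressed at rest even when the first start is out of frame, most likely because some ribosomes scan through the first. That is a problem when a cassette must hold a payload off until elicitation. For that job, the frameshift is combined with a strong Kozak context at the first start and a 15-nucleotide spacer.

Here, initiation at a nearly natural junction is the quantity being measured, and the resting signal is part of the answer. Changing the context and spacing would alter that quantity. The single inserted base is therefore the appropriate design, and the analysis will follow the ordinary steps.

1. We will sequence the construct to verify the intact 576-nucleotide leader and the frameshift. The insertion must create neither another start nor a stop in the first start's frame ahead of luciferase.
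2. We will randomize treatments to leaf halves and count separate plants as biological replicates.
3. We will subtract the background of tissue lacking the reporters from each channel, then divide firefly by Renilla. Mock tissue is a measurement in its own right and will not serve as the blank.
4. We will report the normalized value for each condition. Induction will be the elicited ratio divided by the paired mock ratio, averaged on a log scale and given with a confidence interval.
5. We will measure reporter mRNA in matching samples, so that a change in transcript abundance is not mistaken for a change in translation.
6. We will describe the baseline as that of mock-treated, agroinfiltrated N. benthamiana, since these leaves have already encountered bacteria.

A positive mock reading will not be grounds for rejecting a sample or rebuilding the plasmid. We will proceed with the one-base insertion as planned.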